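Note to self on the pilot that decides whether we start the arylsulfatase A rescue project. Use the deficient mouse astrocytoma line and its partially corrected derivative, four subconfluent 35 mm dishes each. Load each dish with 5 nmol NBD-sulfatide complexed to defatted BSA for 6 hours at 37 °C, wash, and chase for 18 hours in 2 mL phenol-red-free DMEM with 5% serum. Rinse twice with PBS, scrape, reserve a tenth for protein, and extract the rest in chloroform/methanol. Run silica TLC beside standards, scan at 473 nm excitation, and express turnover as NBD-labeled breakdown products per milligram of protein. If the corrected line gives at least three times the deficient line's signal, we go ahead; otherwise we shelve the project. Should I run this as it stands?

The readout counts only products still in the cells after 18 hours, so I need to know whether they stay there. NBD lipids, especially short-chain ones, transfer to albumin far more readily than natural lipids, which is how I am delivering the substrate in the first place. Assuming a typical 25 mg/mL albumin in serum, 2 mL at 5% contains 2.5 mg, or nearly 40 nmol. That is over seven times my entire dose, before counting lipoproteins. Cell membranes compete for the label, but a subconfluent dish probably holds only tens of nanomoles of phospholipid, so the medium is a serious sink.

Products made in lysosomes must reach the surface first. For that to protect me, their escape would have to take a day or more, whereas NBD-ceramide typically reaches the Golgi and emerges as sphingomyelin or glucosylceramide within an hour or two. A longer acyl chain or slow lysosomal exit would improve retention, but I have established neither. I risk discarding much of the product.

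Would the ratio survive anyway? It would if both lines lost the same fraction and stayed well above background. But the corrected cells may hydrolyze their load early and lose the products, while deficient cells with any residual activity keep making fresh product from stored substrate. A late cellular snapshot could then shrink a real threefold difference and shelve the project wrongly.

Unequal uptake could also distort product per milligram, but the remaining sulfatide is on the same plate, so calculating fractional conversion largely handles that. Four dishes should resolve threefold at ordinary scatter, and 473 nm suits NBD, so neither needs changing.

I am confident the design needs amending, though the size of the loss is unknown. I will run it with the chase medium and rinses saved and extracted alongside the cells, and apply the threefold rule to total products as a fraction of all recovered NBD lipid. A cell-free dish of substrate in chase medium will give the background from serum hydrolysis and probe impurities.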